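A few dozen nanolitres of tracer, placed in a descending tract of a mouse pup's brain, labels cortical neurons that project downwards but misses the earliest-born group. Anyone who assigns all unlabelled neurons to the class projecting within the forebrain can get the birth order backwards.

Similarly, early after a mouse heart attack, a fluorescent reporter of fibroblast activation marks mostly genuine cells while overlooking most activated ones, probably because it trails the protein it reports. In each case, correct labelling is mistaken for complete labelling.

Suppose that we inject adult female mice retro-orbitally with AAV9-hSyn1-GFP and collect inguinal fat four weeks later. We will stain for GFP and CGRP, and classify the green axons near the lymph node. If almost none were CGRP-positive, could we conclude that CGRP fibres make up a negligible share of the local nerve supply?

Here again, labelled cells stand in for a population, which misleads whenever the label favours some members. The vector takes the place of the tracer or reporter, and CGRP fibres could be the overlooked group. Their share would be underestimated, however convincing each green axon looked. The likeness is one of logic only, as the cause in fat is unknown.

The conclusion would be unsafe. Most nerves in inguinal fat express synapsin, yet systemic AAV9-hSyn1 can skip both CGRP-positive and tyrosine hydroxylase (TH)-positive axons, and anti-GFP cannot make up the deficit. Not every laboratory finds this, so check by reversing the count: ask what fraction of CGRP-stained and TH-stained axons is green. For the survey itself, give 1e12 vector genomes of AAV9-EF1α, which labels both with less non-neuronal signal than CAG, and identify each class by counterstaining.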